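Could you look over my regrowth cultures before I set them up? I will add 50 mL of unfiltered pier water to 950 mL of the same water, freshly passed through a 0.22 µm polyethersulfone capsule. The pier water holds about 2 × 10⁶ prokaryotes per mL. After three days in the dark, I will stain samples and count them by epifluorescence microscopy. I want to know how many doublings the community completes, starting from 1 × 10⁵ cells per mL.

Plan on starting near 3.3 × 10⁵ cells per mL. Polyethersulfone of that rating typically lets through 9-15% of coastal prokaryotes, so your medium will supply more cells than your inoculum.

1. Estimate the start as N₀ = N × [D + (1 − D) × f], where N is pier-water abundance, D is 0.05 and the passage fraction f is provisionally 0.12. Using your nominal value would add about 1.7 doublings that never happened.
2. Measure f as the filtrate count divided by the pier-water count, after filtering your full volume. The default rests on limited coastal sampling and changes with membrane material.
3. Prepare slides on 0.02 µm filters, since a 0.2 µm counting membrane can lose the same tiny cells. Look carefully for faint ones.
4. Count every culture at time zero, and calculate doublings as log₂(Nₜ/N₀) from measured values.
5. Incubate filtrate alone to see whether its cells grow.

Your cultures will also start richer in small cells, such as Pelagibacterales, than the pier community, so describe the result as growth of that mixture.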